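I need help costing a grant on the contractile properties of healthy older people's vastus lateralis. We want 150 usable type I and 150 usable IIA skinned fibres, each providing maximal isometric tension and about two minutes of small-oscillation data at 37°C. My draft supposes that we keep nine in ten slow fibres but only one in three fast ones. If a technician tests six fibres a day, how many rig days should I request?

Change the yield assumption first, because it drives the cost. Skinned human I and IIA fibres last through roughly three minutes of maximal isometric activation at 37°C with fixed ends, an initial cool contraction and very small length changes. Expect to keep about 95%.

Your draft implies 167 slow and 450 fast fibres, or 103 days. At 95%, you need 150 / 0.95, or 158 of each, which takes 53 days.

IIA fibres can deteriorate under other warm protocols, and it is unsettled which feature of this one matters most, so write all of it into the proposal.

For activation, specify 20 mM BES; 5 mM each of ATP, EGTA and phosphate; 15 mM creatine phosphate with creatine kinase; and 1 mM each of free magnesium and dithiothreitol. Ionic strength is 175 mEq, pH is 7.0 and pCa is 4.5.

The technician fixes each fibre with glutaraldehyde at positions 1–2 mm apart, clips it at those positions and sets a 2.65 µm sarcomere length. The first cycle is at 15°C and consists of a 30-second pre-activation at pCa 8 with 0.5 mM EGTA, activation, relaxation and readjustment of length. Warming to 37°C takes 1–2 minutes, after which force is re-zeroed and the fibre is pre-activated and activated again.

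Recording begins with plateau tension and continues with no more than four sweeps of about 40 seconds, at 3–200 Hz and 0.05% of fibre length. Tension is checked around every sweep. Poor fits, or a decline exceeding 10% of initial tension in that solution, mean exclusion. SDS-PAGE then establishes type, so allow for picking some fibres you do not need.

Request 53 rig days for the 316 target fibres, plus your normal allowance for technician training and an uneven mix of types.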